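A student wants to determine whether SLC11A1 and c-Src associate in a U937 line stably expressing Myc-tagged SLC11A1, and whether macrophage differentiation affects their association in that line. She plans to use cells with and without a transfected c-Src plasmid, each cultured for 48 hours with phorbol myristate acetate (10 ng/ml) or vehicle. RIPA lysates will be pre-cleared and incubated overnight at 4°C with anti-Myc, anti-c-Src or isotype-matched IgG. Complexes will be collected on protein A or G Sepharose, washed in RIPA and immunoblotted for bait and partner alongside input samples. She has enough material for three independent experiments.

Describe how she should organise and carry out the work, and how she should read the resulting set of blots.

I count four conditions and three precipitations each, giving twelve per experiment. At roughly 0.5 mg protein apiece, she needs around 20 million cells per condition. Vehicle cells may double once or twice in 48 hours while treated cells slow and adhere, so she should split one transfection between treatments, collect both floating and attached cells, and match protein amounts.

Could expressing tagged SLC11A1 force an association? It could limit extrapolation to native macrophages, but her question concerns this line, so it doesn't undermine her answer.

I also wonder about abundance. Phorbol ester can raise endogenous Src and expression from viral promoters, plausibly severalfold, which could strengthen a partner band by itself. Her input and bait blots will reveal this. Roughly 2 µg of antibody offers up to 25 pmol of sites, against about 1 pmol of bait at 0.01% of lysate protein, so saturation seems unlikely.

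I would have her proceed, processing all four conditions together and confirming differentiation by adherence and CD11b. She should lyse cold with protease and phosphatase inhibitors, save 2–5% as input, then pre-clear, precipitate and wash identically. Gentle warming for elution avoids aggregating SLC11A1, and light-chain-specific detection keeps antibody heavy chain from obscuring 60 kDa Src. Partner bands in both reciprocal precipitations, clearly above IgG, show association in this line, though not direct binding. A signal without the plasmid shows that endogenous Src participates, while one seen only with it establishes association at raised Src levels. For differentiation, she should compare unsaturated partner-to-bait ratios alongside inputs. A consistent change beyond that in partner abundance supports altered association, whereas one tracking input may simply reflect expression. Good bait recovery without partner means that no association was detectable under RIPA conditions.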